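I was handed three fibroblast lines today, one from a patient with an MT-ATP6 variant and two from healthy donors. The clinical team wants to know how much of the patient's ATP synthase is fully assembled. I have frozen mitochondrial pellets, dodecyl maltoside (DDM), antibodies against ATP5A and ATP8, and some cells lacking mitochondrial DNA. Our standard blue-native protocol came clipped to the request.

My answer will depend on how much F1 is free, so I cannot use a gel that might free it. Coomassie G-250 can do exactly that, making assembly look worse than it is. I am tempted to keep our protocol and add a second detergent, but both arms would still contain the dye. Nor can I correct afterwards, since the evidence is qualitative and patient and donor enzymes might be affected differently. High-resolution clear-native PAGE has to be my primary assay.

I will extract on ice for 15 minutes in 0.5% DDM, 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0. I need to titrate first, from 1–2.5 g DDM per gram of protein, then hold the ratio constant. After 20 minutes at 16,000 × g, each supernatant gets one-tenth volume each of 50% glycerol and 0.1% Ponceau S.

I will load 5–10 µg on a 3–12% gradient with a 3% stack. Mixed micelles will provide the charge, so my cathode buffer is 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM. The anode gets 50 mM bis-tris-HCl, with both near pH 7.0. I will run at 4°C, at 100 V through the stack and then 200 V, capped at 15 mA, and stop while the front is still visible.

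On the ATP5A blot, I will look for holoenzyme around 610 kDa, a possible incomplete form around 550 kDa, F1 around 390 kDa and free subunit near the front. Holoenzyme signal over total lane signal gives my semi-quantitative answer.

Before reporting, I want to see ATP8 in the holoenzyme band, little or no F1 in the donors, and true subassemblies in the cells without mitochondrial DNA. I will also put one extract through both gel systems. If F1 turns up only with Coomassie, I will suspect the dye.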